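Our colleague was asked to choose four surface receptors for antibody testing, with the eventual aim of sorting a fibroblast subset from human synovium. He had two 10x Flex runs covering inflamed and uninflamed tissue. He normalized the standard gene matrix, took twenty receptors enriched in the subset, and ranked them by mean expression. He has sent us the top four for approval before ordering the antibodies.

The enrichment step is reasonable, because constant probe efficiency largely cancels when a gene is compared with itself. The ranking needs another look, because it compares different genes. Most Flex totals combine about three probe pairs, whose yields can be more than a hundredfold apart. A receptor with one effective probe could read about a third as high as an equally abundant receptor with three, and so miss the order. The gene matrix cannot reveal this, so he should do the following.

1. Load the raw probe-by-barcode matrices and keep only barcodes called as cells.
2. Pool inflamed and uninflamed cells, and calculate every probe's mean with zeros included.
3. Compute r = probe mean / largest probe mean for that gene. This is the most revealing step, since it shows which receptors rest on one probe. Treat r as unreliable where a gene is barely detected.
4. Exclude probes with r below 0.2. That threshold is a heuristic, so plot the distribution of r and repeat at 0.1 and 0.3.
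5. Count the survivors. Losing around a third is plausible, though it is no target. Apply one shared list to both runs, since separate lists could create a batch effect.
6. Verify that each candidate's strongest probe marks the expected cells, as it could be off-target. Check that excluded probes are not informative in a rare population.
7. For each cell, calculate gene value = sum of retained probe counts / number of retained probes, and then normalize. Dividing by all designed probes would leave the bias intact.
8. Rank again and compare with the original list. Keep the sums for any model that needs integers.

Receptors that rank well both ways are the safest purchases. Those that move remain uncertain, because this adjustment has not been shown to improve accuracy. Neither ranking gives absolute RNA abundance, and only staining will establish surface protein levels.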